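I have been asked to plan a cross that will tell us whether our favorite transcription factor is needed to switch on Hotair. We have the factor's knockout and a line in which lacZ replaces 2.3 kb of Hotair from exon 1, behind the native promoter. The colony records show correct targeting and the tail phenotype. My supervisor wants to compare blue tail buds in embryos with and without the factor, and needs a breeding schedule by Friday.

I can only detect lost staining if this allele stains to begin with. This Hotair design gives the phenotype but fails to report, despite keeping its promoter. Both groups would probably be blank, telling me nothing about regulation.

Before crossing, I will stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, with wild-type littermates and a proven lacZ line, and check the RNA in stage-matched wild types. I will plan the comparison around in situ hybridization or the faithful exon 2 allele, saving our deletion for phenotyping.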